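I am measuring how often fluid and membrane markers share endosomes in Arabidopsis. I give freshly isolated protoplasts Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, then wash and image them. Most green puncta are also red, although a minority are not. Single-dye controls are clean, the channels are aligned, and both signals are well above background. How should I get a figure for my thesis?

Go ahead with the images you have. In intact plant cells, the wall can hold back one dye and produce single-labelled endosomes that resemble sorting, which is the reason for loading both on ice before warming. Your fresh protoplasts have no wall, so both dyes reached the membrane essentially at once and your warm pulse is suitable. For each protoplast, divide the double-labelled puncta by all green puncta, then summarize across independent preparations. Report the remainder as fluid-labelled compartments without detectable FM4-64, stating the time since labelling.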